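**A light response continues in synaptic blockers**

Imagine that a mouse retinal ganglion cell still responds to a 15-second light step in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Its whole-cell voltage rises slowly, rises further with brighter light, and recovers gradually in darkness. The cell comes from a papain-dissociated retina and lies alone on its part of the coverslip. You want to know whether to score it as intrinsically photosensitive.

The usual approach is to call any response that survives these blockers independent of rods and cones, and its flaw is that the blockade can be incomplete in intact retina. In flat-mount mouse R-cells, OFF input continues to cause a maintained hyperpolarization, with offset bursts in some cells. Adding 1 μM ACET suppresses most of that input. Experience differs from lab to lab, so flat-mount work calls for checking voltage before and after ACET.

That problem requires a working circuit between photoreceptors and the recorded cell. Your cell has been dissociated and lies alone. It has no bipolar cell synapses through which rod or cone signals could arrive, and no coupled neighbors from which to borrow a response. ACET would have no pathway to silence. The slow depolarization that increases with brightness is also what melanopsin is expected to produce.

Leave the solution as it is, score the cell as intrinsically photosensitive, and continue with your intensity series.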